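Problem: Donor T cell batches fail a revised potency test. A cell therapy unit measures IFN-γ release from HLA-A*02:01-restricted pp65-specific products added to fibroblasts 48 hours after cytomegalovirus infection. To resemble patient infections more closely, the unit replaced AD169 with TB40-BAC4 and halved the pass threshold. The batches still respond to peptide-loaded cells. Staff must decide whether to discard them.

Hold the batches and revalidate the test. Even potent cells can read at background here, despite IFN-γ pretreatment of targets, so halving an AD169 threshold is unjustified. AD169's heavy pp65 load probably masks suppression by US11, which TB40-BAC4 retains.

Measure undiluted supernatants, and test the same targets with an HLA-C*07:02-restricted IE-1 clone, using fibroblasts bearing both allotypes. If that clone responds, suspect poor pp65 presentation. Findings differ across laboratories, so pilot earlier addition, virus dose and reference effectors separately before setting any threshold.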